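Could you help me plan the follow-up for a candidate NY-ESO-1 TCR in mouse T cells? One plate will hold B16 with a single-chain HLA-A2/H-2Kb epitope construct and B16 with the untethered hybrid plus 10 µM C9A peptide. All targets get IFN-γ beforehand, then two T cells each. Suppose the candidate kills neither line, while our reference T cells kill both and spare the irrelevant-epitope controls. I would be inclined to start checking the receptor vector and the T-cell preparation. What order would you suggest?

That would be the right place to look. The target construct comes under suspicion when T cells kill peptide-pulsed cells yet ignore trimer cells. This happens on B16 with hybrid NY-ESO-1 trimers made from mouse β2m and either Y84A or a disulfide trap. In your scenario, however, the reference cells specifically kill both targets on the same plate. Both therefore present the epitope, and your candidate fails even when the peptide is untethered.

Work through the T-cell side as follows.

1. Verify the vector sequence. Check that the intended alpha and beta chains are present, complete and in frame.

2. Measure transduction and surface receptor separately. A vector reporter shows that the gene arrived, so also stain for the introduced TCR, with untransduced cells as the background control.

3. Examine viability and the proportion of CD8 cells. Calculate how many live, receptor-positive cells each well receives, since equal total counts can hide very different effector doses.

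4. Stimulate the preparation through CD3 and measure cytokine release beside the reference cells. A poor response suggests a general problem with the cells and calls for a fresh batch.

5. Stain with an HLA-A2/NY-ESO-1 multimer and an irrelevant multimer. Interpret binding together with surface expression and function, as weak receptors can stain poorly.

6. Transduce candidate and reference receptors in parallel into one batch of T cells. Repeat the assay with matched numbers of receptor-positive cells, keeping the same targets, pretreatment and specificity controls. Read both killing and cytokine release.

If correcting expression or cell quality restores activity, carry the candidate forward with the improved preparation. If healthy cells express it well and still ignore both targets while the reference kills them, set that candidate aside and test the next one on the target lines you already have.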